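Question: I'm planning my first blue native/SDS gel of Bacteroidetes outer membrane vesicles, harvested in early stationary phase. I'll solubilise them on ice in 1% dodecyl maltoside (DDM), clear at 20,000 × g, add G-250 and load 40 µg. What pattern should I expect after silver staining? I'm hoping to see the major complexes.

Best answer: Think about what else is in that supernatant. A sample can be perfectly clear and still be loaded with the material that used to surround your molecules, and this can keep them from travelling as tight zones.

With vesicles, the dissolved membrane goes into the well too. Ideally each complex would give a vertical column of spots, but you may get mostly horizontal smears, and overlook even abundant complexes. Excess lipid is the suspected reason, though it's unproven.

Washing the clarified extract can bring those complexes into view. Before adding dye, dilute it roughly tenfold in cold native buffer containing 0.5% DDM and reconcentrate to the original volume on a 100 kDa ultrafilter. Avoid tighter filters, which retain the roughly 70 kDa detergent micelles. The evidence comes from one species, so remeasure the protein and run 40 µg each of washed and untreated extract.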